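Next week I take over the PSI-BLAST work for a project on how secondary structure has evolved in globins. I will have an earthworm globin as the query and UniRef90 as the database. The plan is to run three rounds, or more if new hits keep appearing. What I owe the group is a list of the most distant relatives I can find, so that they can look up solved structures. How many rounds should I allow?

Most people would simply keep iterating. That habit has a price in training SecNet, an eight-state secondary structure network, where the third round's score profile trails the first two combined by nearly two percentage points. Other labs' findings are mixed, so if I were training a predictor, I would compare both inputs on validation proteins.

But my product is a list of remote relatives, and no network will learn from these profiles. Repeated searching is how PSI-BLAST reaches such relatives. I'll run three rounds and continue while new ones appear.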